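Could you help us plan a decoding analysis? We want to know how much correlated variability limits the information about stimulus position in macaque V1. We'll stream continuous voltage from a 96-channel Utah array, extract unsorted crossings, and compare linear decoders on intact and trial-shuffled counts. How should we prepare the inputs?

Your shuffle comparison measures the effect of correlations, so detection comes first. In this preparation, unwhitened voltages give many crossings that coincide within ±0.5 ms across electrodes, and broadly higher correlations would enter your decoder.

Whiten across channels before thresholding. High-pass the traces, estimate their background covariance C = EΛEᵀ with spikes excluded, and apply W = EΛ^(−1/2)Eᵀ, regularizing near-zero eigenvalues. Then detect at 6σ of the whitened background. Most coincidences disappear, while rates and waveforms hold up on most channels. Build both the intact and shuffled datasets from these events.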